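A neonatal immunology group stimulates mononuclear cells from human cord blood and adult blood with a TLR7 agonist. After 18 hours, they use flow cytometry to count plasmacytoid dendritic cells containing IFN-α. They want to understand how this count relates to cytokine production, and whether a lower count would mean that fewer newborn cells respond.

A cell accumulates stainable IFN-α mainly after its secretion is blocked. Let its production rate be r(t), and add brefeldin A at time b. Ignoring degradation and drug effects on signaling, the retained amount is

S(b) ≈ ∫ r(t) dt, integrated from b to 18 hours.

For production at a constant rate R, already under way at b and ending at time T before harvest, this becomes R × max(0, T − b). A hypothetical cell stopping at hour 6 retains 4R with a 2-hour block and nothing with an 8-hour block. Late blocking thus turns a difference in duration into apparent nonresponse.

It follows that b should fall after induction but well before the shortest response ends. Start with 10 µg/mL at 2 hours, using promptly processed blood. That time comes from limited monkey evidence, and earlier addition is unvalidated. Check it by measuring reference-normalized mRNA, stimulated divided by unstimulated, in unblocked cultures at 2, 4, 8 and 18 hours. Then compare 2-, 4- and 8-hour blocks within each sample, and apply to both groups whichever captures the briefer response.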